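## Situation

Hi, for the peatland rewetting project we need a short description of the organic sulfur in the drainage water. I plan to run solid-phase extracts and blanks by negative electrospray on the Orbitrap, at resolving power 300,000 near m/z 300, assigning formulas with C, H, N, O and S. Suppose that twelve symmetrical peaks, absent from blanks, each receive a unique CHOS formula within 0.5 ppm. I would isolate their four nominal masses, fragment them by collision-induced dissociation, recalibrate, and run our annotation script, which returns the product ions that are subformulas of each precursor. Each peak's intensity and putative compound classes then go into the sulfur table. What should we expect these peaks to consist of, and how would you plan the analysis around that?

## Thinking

The first question is what a unique formula excludes. At m/z 300 and resolving power 300,000, a peak is about 1 mDa wide, or 3 ppm. Compositions much closer than that merge into one symmetrical peak, and 0.5 ppm accuracy describes only its centre. The search also considers just C, H, N, O and S. Phosphorus, chlorine and fluorine can all occur in drainage water organics, and they add candidates within that width. Blanks cannot exclude them if they belong to the sample. Besides isomers, some of the twelve peaks may therefore contain unresolved ions with these elements, in unknown proportions.

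Fragmentation could expose them, since such ions may lose HCl, HF or HPO3. A CHOS formula cannot explain those losses, however, so the script would never report them.

The acquisition can stand, but the formulas should be audited before the script runs. After recalibration, keep all peaks, calculate the measured precursor-to-product differences in each window, and match them against reference losses that include phosphorus and halogens. Because co-isolated precursors create accidental pairings, decoy losses should set the chance level.

Any peak with recurring contradictory losses should be reassigned with the wider element set and tabulated as possibly mixed, with its intensity not attributed wholly to sulfur compounds. Peaks with consistent sulfur losses can receive putative classes, while those that barely fragment remain unverified.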